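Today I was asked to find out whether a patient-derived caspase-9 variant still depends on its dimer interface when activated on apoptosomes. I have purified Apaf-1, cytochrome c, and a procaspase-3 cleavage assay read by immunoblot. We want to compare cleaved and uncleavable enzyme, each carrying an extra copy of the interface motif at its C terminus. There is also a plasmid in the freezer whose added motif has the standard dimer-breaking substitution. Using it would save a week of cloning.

The freezer construct is tempting, but I cannot assume its tail is inert. In the native dimer, that substitution spoils both partners. On a tail, it faces an intact site from very close range.

I can estimate the danger from the uncapped fraction, 1/(1 + C/K), where C is effective tail concentration and K is the dissociation constant without a tether. Taking 10 mM for C purely as an illustration, moving K from 10 µM to 1 mM still leaves roughly 90% capped. Both fusions could look dead, and I would wrongly discard a specific inhibitor.

My instinct says the uncleavable form, which dimerizes more strongly, should shed a weak tail, especially on the apoptosome. But the tail mimics the partner, so that form may hold it more tightly.

My plan is as follows.

1. I will attach the native motif through six flexible residues, enough for it to reach the caspase-9 interface in the proper orientation.
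2. I will spend the week making a scramble with identical composition and linker, with the key contacts out of register. This is the essential control. The freezer construct can come along as a weakened competitor.
3. I will compare unfused, native-tail and scrambled-tail proteins at equal concentrations, for both full-length forms, on apoptosomes in our low-salt buffer. A shortcut using truncated enzyme in citrate would not validate them. Any change of form, activator or buffer means checking again.
4. I will call the block specific if the native tail inhibits and the scramble matches unfused enzyme across repeats. Inhibition by the point mutant would suggest leftover binding. Inhibition by the scramble would send me to a second scramble and a linker-only construct.

The support for this design is limited to one protein and one scramble, with residual binding inferred, so our variant needs its own comparison. Even a clean block will not identify the excluded partner, because this surface also binds Apaf-1.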